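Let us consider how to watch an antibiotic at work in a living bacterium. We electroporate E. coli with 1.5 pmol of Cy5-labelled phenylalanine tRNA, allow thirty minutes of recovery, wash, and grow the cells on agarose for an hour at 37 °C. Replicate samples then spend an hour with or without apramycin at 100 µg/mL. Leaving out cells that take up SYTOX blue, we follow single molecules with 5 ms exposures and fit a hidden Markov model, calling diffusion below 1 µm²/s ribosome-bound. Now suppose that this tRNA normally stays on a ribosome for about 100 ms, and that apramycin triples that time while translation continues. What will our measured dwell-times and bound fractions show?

A 100 ms visit spans about 20 frames and a 300 ms visit about 60, so we can resolve both. Bleaching will cut some tracks short, but the model estimates dwell-times from transition probabilities pooled over many tracks.

Could the slow molecules in treated cells be stuck to something other than ribosomes? To mislead us, the drug would have to create many new sites that hold tRNA for tenths of a second. Apramycin is far too small to slow a tRNA by binding it, any ordinary background sticking is shared with the untreated sample, and SYTOX removes the badly damaged cells. We can reasonably read the slow state as ribosome binding.

The bound fraction also depends on the wait between visits. Each elongating ribosome holds only about two tRNAs, so if all ribosomes slow down, that wait lengthens too, and occupancy rises much only if more ribosomes or sites are filled. We should therefore see a similar or modestly higher bound fraction, with dwell-times rising from about 100 ms to about 300 ms.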